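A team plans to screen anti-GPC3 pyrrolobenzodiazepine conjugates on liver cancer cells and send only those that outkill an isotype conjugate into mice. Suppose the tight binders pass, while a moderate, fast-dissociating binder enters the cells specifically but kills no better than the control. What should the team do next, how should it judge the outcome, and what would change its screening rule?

**What comes next?** Test the rejected conjugate against the best killer and isotype in one xenograft model. Such a binder can fail in culture yet control tumors best at low doses.

**How should they judge it?** Match molar doses and drug loading, give a fully active dose and about a third of it, and watch for six to seven weeks. High doses and early endpoints conceal differences in regrowth.

**What changes the rule?** If the reject beats isotype and at least equals the favorite where the favorite gives only partial control, abandon the viability requirement.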